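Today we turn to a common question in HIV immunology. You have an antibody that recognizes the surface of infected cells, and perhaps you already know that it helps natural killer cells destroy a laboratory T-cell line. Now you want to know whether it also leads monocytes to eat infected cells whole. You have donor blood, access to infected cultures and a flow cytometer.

Your most consequential decision is what to feed the monocytes, and your default should be primary CD4+ T cells. You will be tempted by CEM-NKr, since it serves so well for killing. But a killer only has to touch its target, while a phagocyte has to get all the way around it. CEM cells are larger than monocytes, and primary T cells are smaller. With the line, be prepared for a flat titration even when infection is good and the antibody is active.

First, purify CD4+ cells by negative selection and activate them with phytohemagglutinin for 48 hours. Use them three to four days after infection. If 10–40% of the live cells stain for p24, you have enough.

Second, put 30,000 targets in each well with antibody for 30 minutes at 37°C. Try 0.05–1 µg/mL, and include both a matched irrelevant antibody and wells with none.

Third, add 90,000 dye-labeled monocytes and wait three hours. You may see nothing before two. If you are testing IgA, your effectors need CD89, so be wary of substituting THP-1 cells, which may lack it.

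Fourth, wash and stain surface CD3. Only then fix, permeabilize and stain p24.

Fifth, draw the p24 gate from the wells without antibody. Specific phagocytosis is the percentage of dye-positive cells that are p24-positive with your antibody, minus that percentage with the irrelevant one. Expect only a minority of monocytes to score, perhaps a tenth to a fifth with a good antibody.

Finally, confirm that those monocytes lack surface CD3, which would mean attachment. Imaging can separate whole cells from virions and fragments.

I should add that the evidence is thin, other laboratories have had mixed outcomes, and size is an inference. Run your own titration and time course, and test any line alongside primary cells before you accept a negative from it.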